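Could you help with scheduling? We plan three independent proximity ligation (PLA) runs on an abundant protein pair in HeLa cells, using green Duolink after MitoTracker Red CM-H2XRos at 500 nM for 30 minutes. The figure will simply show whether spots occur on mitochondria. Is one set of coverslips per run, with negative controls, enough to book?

Your plan puts a tracer into cells ahead of another assay, which always raises the possibility of interference. This particular loading can reduce PLA spot numbers, for reasons still unknown, and would compromise a comparison of counts.

You, however, are asking only whether spots occur on mitochondria. Some may well go missing, but that cannot undo the location of those you see, and this dose can leave enough to show it.

Book one stained set for each of the three runs. Load the cells alive, fix in 4% paraformaldehyde, and run PLA normally. Make your overlays from single optical planes, because projections can create false overlap.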